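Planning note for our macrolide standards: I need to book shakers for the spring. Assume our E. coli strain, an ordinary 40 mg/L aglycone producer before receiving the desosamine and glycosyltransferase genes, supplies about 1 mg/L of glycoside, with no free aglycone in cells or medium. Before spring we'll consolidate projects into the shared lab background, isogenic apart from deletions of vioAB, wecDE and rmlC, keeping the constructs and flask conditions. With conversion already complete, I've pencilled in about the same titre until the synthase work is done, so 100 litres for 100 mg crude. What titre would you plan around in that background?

The absence of free aglycone looks like complete conversion, but the mass balance bothers me. This strain made 40 mg/L before receiving the sugar genes, and now less than 1 mg/L of macrolactone is accounted for. The synthase has already shown far more capacity than that, so something about adding glycosylation either suppresses production or causes the aglycone to disappear.

Could it simply be expression burden? That would carry over to the new background, though a fall of more than fortyfold is a lot to blame on burden alone. Product toxicity would also carry over, but E. coli is fairly tolerant of macrolides, making a ceiling at 1 mg/L less convincing.

Then there are the deletions. VioA, WecE and RmlC all consume TDP-4-keto-6-deoxyglucose, which is also the precursor of TDP-desosamine. The shared background therefore removes three competing drains on exactly the intermediate this pathway needs, and I would expect the donor supply to improve substantially.

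Would more donor help when no aglycone is waiting? It would not if synthesis ran independently of glycosylation and leftover aglycone were stable. However, the collapse on adding those genes makes me doubt that both hold. If a pathway short of sugar holds back polyketide output, or unglycosylated material is diverted into something the assay misses, I would see just this combination of low titre and no aglycone. I cannot identify the mechanism from these numbers, but either would let better sugar supply recover much of the lost flux.

I would provisionally plan around 10 mg/L, with a few tens possible, which means about 10 litres for 100 mg before recovery losses. I think a substantial rise is more likely than an unchanged titre, although its size is a rough estimate. Before fixing the shaker booking, I would compare both backgrounds in small flasks, measuring glycoside and aglycone.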